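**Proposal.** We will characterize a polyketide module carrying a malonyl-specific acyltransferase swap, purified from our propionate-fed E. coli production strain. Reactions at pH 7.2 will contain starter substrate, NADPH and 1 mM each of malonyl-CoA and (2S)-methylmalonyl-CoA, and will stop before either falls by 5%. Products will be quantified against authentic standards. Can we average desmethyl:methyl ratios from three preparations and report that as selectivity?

**Review.** Output is being equated with ability, which misleads whenever an ingredient runs short. Fly cells, for example, seem poor at secreting overexpressed Hedgehog protein when they lack enough cholesterol to process it. Inside propionate-fed E. coli, scarce malonyl-CoA can likewise make a sound swap yield mostly methyl product, until MatC, MatB and malonate replenish it.

That distortion needs unequal supplies. Your purified enzyme leaves the host's pools behind and meets equal concentrations that barely change, so the product ratio does reflect its preference. Proceed as proposed. Average the log ratios, treating each preparation as one replicate, and report the geometric mean and spread as the whole module's selectivity.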